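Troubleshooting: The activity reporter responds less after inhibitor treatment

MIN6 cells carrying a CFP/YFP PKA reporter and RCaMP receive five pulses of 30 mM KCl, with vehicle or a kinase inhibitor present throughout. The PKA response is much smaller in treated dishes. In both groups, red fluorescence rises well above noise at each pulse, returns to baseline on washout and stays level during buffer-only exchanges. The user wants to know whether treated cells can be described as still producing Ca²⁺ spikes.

Traces like these arise when KCl depolarizes the membrane, voltage-gated channels open, and enough Ca²⁺ enters to brighten RCaMP. Interpretation becomes difficult when a drug leaves the red trace flat. With a Kd near 1 μM, early RCaMPs can overlook small rises, so that situation calls for a high-affinity indicator such as YC-Nano50, imaged with RCaMP in parallel cells lacking the CFP/YFP reporter.

Here, RCaMP resolves every pulse in both groups. It has already answered the question, and a second indicator is unnecessary.

Proceed with the recordings you have. Subtract background from each cell's red intensity and divide by its prestimulus baseline. Count rises that coincide with KCl, reverse on washout and exceed any change during buffer exchange. Summarize the fraction of pulses answered in each dish, and report that spikes persist under the inhibitor in the same cells whose PKA response is reduced.

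Keep the claim to persistence. Visible spikes in both groups need not be equal in amplitude, so reduced Ca²⁺ entry could still contribute to the weaker PKA response.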